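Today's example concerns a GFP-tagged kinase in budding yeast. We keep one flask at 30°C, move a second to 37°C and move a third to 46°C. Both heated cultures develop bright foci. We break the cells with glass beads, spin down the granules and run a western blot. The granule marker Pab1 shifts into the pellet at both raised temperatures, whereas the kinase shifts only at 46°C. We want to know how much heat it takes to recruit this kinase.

You may be tempted to answer 46°C, but remember those foci at 37°C. A pellet contains only what held together during lysis. Severe heat makes sturdy assemblies, while mild heat can make ones that shed proteins into the buffer. A difference in stability then looks like a difference in recruitment. Pab1 cannot reassure us, because it can keep pelleting while other proteins are lost.

So we crosslink before breaking the cells. When heating ends, divide all three cultures. Harvest one half immediately. Give the other 1% formaldehyde, leave it in ice water for an hour, quench with 0.1 M glycine and wash. Lyse both halves cold, clear at 2,000 × g and pellet at 10,000 × g, for ten minutes each. Reverse the crosslinks in sample buffer for twenty minutes at 95°C, then blot.

Now divide pellet signal by supernatant signal. If the 37°C ratio exceeds its matching 30°C control only after fixation, and cytosolic Pyk1 stays soluble, the kinase was probably recruited but loosely held. Evidence for this rescue is thin, so check your blots against counts of foci.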